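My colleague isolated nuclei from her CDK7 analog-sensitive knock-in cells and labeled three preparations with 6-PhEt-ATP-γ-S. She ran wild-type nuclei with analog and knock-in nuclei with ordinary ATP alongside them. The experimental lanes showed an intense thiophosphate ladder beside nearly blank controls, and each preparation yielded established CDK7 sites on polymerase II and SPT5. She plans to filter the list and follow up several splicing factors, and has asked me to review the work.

A knock-in can respond well to a bulky inhibitor yet transfer too little label in nuclei to support a substrate map. That shows up as a signal barely above background or a list lacking established targets. The remedy then is to express more analog-sensitive kinase in the line and verify that it binds its partner.

Her endogenous kinase, however, already gives strong, specific labeling and recovers known substrates. She should proceed with the cells she has. Overexpression would cost time and could introduce targets that CDK7 normally leaves alone.

She should retain sites found in all three preparations and discard any seen in either control. Next, she should compare the splicing factor sites with phosphoproteomics of inhibitor-treated cells, since isolated nuclei do not reproduce every condition in a living cell. The candidates that matter most should be tested with purified CDK7, cyclin H and MAT1. Her report should also say that proteins missing from the list may still be substrates. I see no reason to repeat the labeling.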